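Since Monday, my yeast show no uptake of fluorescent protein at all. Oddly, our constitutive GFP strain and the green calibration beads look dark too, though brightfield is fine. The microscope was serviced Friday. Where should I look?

Look at the microscope's fluorescence light path, most likely for something left in the wrong position or unplugged on Friday. Dark beads and a dark GFP strain can't be explained by failed uptake, so leave your delivery protocol alone for now.

The quickest test is to focus on the beads in brightfield with a low-power objective, turn off the transmitted light and select your usual GFP settings. Hold a white card at the sample position and look for a blue spot, without looking into the beam. On a laser system, ask the facility staff to check this.

- If there is no blue light, the problem is on the excitation side, which is my best bet. Check that the source is on and its intensity is above zero, that manual and software shutters are open, and that the light guide is fully seated. Look also for a closed diaphragm, an inserted neutral density filter or a loose cover tripping an interlock.
- If the light is the wrong colour, the cubes or filter wheel positions probably no longer match the software. Read the labels, select the GFP cube by hand and have the assignments corrected.
- If there is blue light but the beads are dark through the widefield eyepieces, check for a wrong emission filter, a badly seated cube or a slider partly across the path.
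- If the beads glow by eye but not on screen, check the camera port selector and any emission wheel in front of the camera. Then compare exposure, gain and display scaling with a good image from last week, whose metadata should hold the acquisition settings.

If that doesn't find it, call the engineer back with the card result and whether other channels work, and borrow another microscope meanwhile. Once the beads and GFP strain look normal at your old settings, repeat the uptake experiments, since this week's negatives tell you nothing about delivery.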